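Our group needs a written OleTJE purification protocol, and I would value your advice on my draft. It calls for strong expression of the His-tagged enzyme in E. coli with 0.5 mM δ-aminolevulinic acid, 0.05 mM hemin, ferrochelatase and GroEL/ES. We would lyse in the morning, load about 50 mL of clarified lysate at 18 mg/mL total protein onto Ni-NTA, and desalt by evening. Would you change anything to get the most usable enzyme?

Make it a two-day protocol. Even with those supplements, heme runs short during expression, and your draft would give OleTJE that is only about half loaded.

After clarification, add 0.02 mg hemin per mg total protein, which is 18 mg for your 900 mg, and incubate for 16 hours. Fresh hemin in dilute NaOH, added slowly with a pH check and mixed cold in darkness, is worth trying. Then remove any precipitate and continue with Ni-NTA and desalting. You will get active enzyme at about three quarters occupancy, with roughly 1.5 times the heme-bound yield. Leave out any repeat treatment after purification, which binds no more heme.

I expect the gain to be properly assembled holoenzyme, and you can check by measuring activity per heme against a small portion purified directly. If the values are similar, treat the added heme as functional and dose by heme. If the treated value is clearly lower, suspect some misbound or leftover hemin, desalt again, and standardize that batch by its measured activity.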